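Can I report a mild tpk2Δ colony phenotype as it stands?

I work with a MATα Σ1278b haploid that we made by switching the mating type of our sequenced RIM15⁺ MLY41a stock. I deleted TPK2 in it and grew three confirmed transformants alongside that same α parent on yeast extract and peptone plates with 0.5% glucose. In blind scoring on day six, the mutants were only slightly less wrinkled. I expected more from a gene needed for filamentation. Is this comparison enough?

Yes, report it as a mild effect under those conditions.

A parental comparison does mislead when the parent hides a mutation that interacts with the deletion. The relevant case in this lineage is MLY40α, whose RIM15 nonsense allele, 1216G>T, has little visible effect alone but makes tpk2Δ colonies lose much of their structure. Your α strain came from sequenced RIM15⁺ MLY41a by a mating-type switch, so it did not inherit that allele. Being MATα does not itself imply a RIM15 defect, and you have no reason to rebuild the strains or dissect tetrads.

MATα colonies do tend to be a little less complex than MATa colonies, but your mutants and control share a mating type, so you have already accounted for that.

Show representative photographs and the scores for each transformant beside the parent, and state the strain's origin, the medium and the scoring day. The weak phenotype is unsurprising, because a requirement in filamentous growth does not reliably predict smooth colonies.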